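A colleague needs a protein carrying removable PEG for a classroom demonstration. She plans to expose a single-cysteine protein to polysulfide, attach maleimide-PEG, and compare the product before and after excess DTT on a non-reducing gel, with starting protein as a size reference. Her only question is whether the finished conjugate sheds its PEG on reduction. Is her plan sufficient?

It is. These lanes can mislead when they are used to infer what existed before labeling, since a polysulfide-treated protein that runs as a dimer without label can still give a PEGylated monomer. That inference would need a treated, unlabeled aliquot for comparison. Her claim concerns only the finished conjugate, however, and DTT tests it directly, whether its precursor was a persulfide or a bridge. She should run the gel as designed and call the conjugate reducible if the band returns to the starting protein's position.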